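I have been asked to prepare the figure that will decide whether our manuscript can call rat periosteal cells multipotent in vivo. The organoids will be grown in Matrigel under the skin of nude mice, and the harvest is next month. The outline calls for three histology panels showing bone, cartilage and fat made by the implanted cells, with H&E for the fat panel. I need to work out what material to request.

My fat panel has to establish two things: that there are adipocytes, and that they are rat cells. H&E establishes neither. Grafts like ours have fat-like vacuoles with no perilipin or Oil Red O signal. I suspect residual Matrigel, but that is unproven, and missed lipid is an alternative.

The urgent request is therefore a fixed piece of each graft for frozen sections, kept clear of alcohol and xylene. After wax embedding, I could never get its lipid back. I also need fatty marrow handled in the same way, and a perilipin antibody that sees both species.

I will run the two stains on adjacent sections and, provided the control works, accept vacuoles with positive rims and lipid as adipocytes. Lipid without a rim could be an oil cyst, so it will not qualify.

Most cavity cells come from the mouse, so I will also stain for RT1a. I will include fat in our lineage claim only if confirmed adipocytes carry that donor marker. Otherwise, I will leave it out.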